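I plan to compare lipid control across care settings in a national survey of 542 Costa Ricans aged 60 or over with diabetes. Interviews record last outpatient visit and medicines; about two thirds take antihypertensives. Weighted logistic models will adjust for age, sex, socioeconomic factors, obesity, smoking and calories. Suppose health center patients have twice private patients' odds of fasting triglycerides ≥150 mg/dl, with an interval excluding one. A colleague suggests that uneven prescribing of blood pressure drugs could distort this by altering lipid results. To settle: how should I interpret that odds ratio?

Your colleague's mechanism is real, so it is worth sizing. Thiazides and older beta blockers can raise triglycerides by roughly 10 to 20%, while ACE inhibitors, angiotensin receptor blockers and calcium channel blockers are largely neutral. This is a metabolic effect, with little assay interference at usual doses. Given the typical spread of triglycerides, doubling the odds of exceeding 150 mg/dl takes a shift of roughly 20% across the whole group. Even a 30 percentage point excess of the relevant drugs at health centers would shift the group by only about 3 to 6%, giving an odds ratio of roughly 1.1 to 1.2. That could trim your estimate but is unlikely to explain it.

I also considered what happens to the blood. A prolonged tourniquet concentrates lipoproteins, glycerol from some stopper lubricants reads as triglyceride, and incomplete fasting raises the true level. These would need to differ systematically by care setting to create your result. Assuming the survey collected and assayed everyone's blood under one protocol, there is little reason they would.

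I would interpret the odds ratio as a real adjusted association: older adults with diabetes last seen at health centers have about twice the odds of elevated fasting triglycerides compared with private patients. It doesn't mean twice the prevalence, or establish that the care caused the difference, since patients select their setting and the last visit only approximates usual care. Keep your main model, and answer your colleague with a sensitivity analysis adding thiazide and beta blocker use, remembering that prescribing is itself part of care. I expect little change.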